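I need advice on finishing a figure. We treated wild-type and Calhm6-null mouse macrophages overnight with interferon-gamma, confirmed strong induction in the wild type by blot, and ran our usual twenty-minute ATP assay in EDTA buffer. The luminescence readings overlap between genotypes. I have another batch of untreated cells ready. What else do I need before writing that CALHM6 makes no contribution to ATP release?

Overlapping readings like these arise when an assay suited to CALHM1 is applied to CALHM6. Briefly stripping calcium opens CALHM1 at the surface, but produces no detectable release from CALHM6, probably because it remains inside cells until recruited. Your blot establishes expression only, so this may be a false negative.

Repeat with the untreated batch, replacing the EDTA step with three hours of stimulation at 37°C in culture medium containing normal calcium. Use equal densities, around 150,000 cells per well of a 48-well plate. Supply LPS (100 ng/ml), poly(I:C) (50 µg/ml) and ARL 67156 (1 mM) simultaneously, and leave them on until harvest. Release is slow, so the inhibitor is there to limit degradation while ATP builds up. Baseline wells of each genotype receive inhibitor alone.

Quantify supernatant ATP with medium-matched nanomolar standards, subtract each genotype's baseline, and take the wild-type increase minus the null increase. Include LDH and ATP spike-recovery controls. Support for these conditions is thin, so pilot the timing. A difference would show CALHM6 dependence without proving that ATP passes through its pore.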